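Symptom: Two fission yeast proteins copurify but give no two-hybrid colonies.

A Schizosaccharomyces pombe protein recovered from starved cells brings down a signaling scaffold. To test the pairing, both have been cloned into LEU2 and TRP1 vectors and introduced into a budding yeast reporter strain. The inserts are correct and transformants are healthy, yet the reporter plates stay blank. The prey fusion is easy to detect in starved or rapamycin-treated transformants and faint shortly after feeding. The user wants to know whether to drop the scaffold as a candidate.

Likely cause: Nutrients in the plates activate TORC1, which may mark the prey for proteasomal destruction before it can switch on a reporter.

Remedy: Put a proteasome inhibitor in the agar. This protects prey that has already been marked, and the existing strain can still grow. Resist starting with rapamycin. A stabilizing dose such as 200 ng/mL halts growth, whereas a tolerable dose may leave the prey unprotected.

1. Autoclave synthetic dextrose agar in three versions. Use −Leu/−Trp for general growth, and select on −Leu/−Trp/−His and −Leu/−Trp/−Ade individually, because combining them can suppress faint positives.
2. Make a 15 mM MG-132 stock (7.1 mg/mL) in DMSO.
3. At roughly 55°C, stir in 5 mL of stock and 0.3 mL of 10% SDS per liter. Final levels are 75 µM MG-132, 0.5% DMSO and 0.003% SDS. Do not omit SDS, as normal yeast admits little drug unaided.
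4. Prepare the same agars with DMSO and SDS but no inhibitor.
5. Adjust cultures to OD600 1. Apply a tenfold dilution series of the test pair, bait plus positive prey, and bait plus negative prey to all plates.
6. Read the plates following three days at 30°C.

Interpretation: The pair is positive when it surpasses the negative control on a shared selective plate, provided both grow similarly on −Leu/−Trp. Dependence on MG-132 suggests that degradation caused the original blank. Seek support from purified proteins, because the stabilization is not specific.

If trouble persists: When controls are weak, inspect the inhibitor-free set, and reduce MG-132 if they are healthy there. When only the test pair fails, compare prey levels with and without treatment by immunoblot before discarding the candidate. The recipe rests on limited evidence and may need adjusting. It is not expected to correct low expression, a wrongly oriented fusion or breakdown in the vacuole.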